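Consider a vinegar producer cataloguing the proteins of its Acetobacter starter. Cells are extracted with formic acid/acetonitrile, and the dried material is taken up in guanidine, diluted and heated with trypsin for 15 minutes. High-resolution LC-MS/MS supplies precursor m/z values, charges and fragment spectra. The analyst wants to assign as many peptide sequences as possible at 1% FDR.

The telling detail is the brief, hot exposure to trypsin in guanidine, which can leave many sites uncut. A peptide retaining k sites consists of k + 1 fully tryptic pieces. If a piece weighs roughly 1,000 Da, two missed cleavages correspond to about 3,000 Da, and five to about 6,000 Da.

A search capped at two generates no candidate with k above two. Its output therefore cannot expose such peptides, however common they are. The evidence must come from all fragmented precursors. Each carries z protons, so its neutral mass is M = z × (m/z − 1.0073).

It follows that a large share above 3,000 Da calls for starting at five missed cleavages and about 6,000 Da, with suitable length and charge ranges. Because mass only approximates k, search at each limit from two to five, holding 1% FDR and other settings steady. Extend the series if yield keeps growing, and take the smallest limit close to the plateau.

A two- to threefold peptide gain is plausible. That size is a thinly supported rule of thumb, which the series will check for this organism.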